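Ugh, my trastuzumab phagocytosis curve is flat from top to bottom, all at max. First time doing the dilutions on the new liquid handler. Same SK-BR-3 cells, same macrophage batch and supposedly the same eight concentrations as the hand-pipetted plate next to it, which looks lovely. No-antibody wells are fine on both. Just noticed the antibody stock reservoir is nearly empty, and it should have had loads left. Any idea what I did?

My bet is that the robot drew antibody stock where it should have drawn diluent, or added stock at every step. Either would drain the reservoir and saturate every well.

1. Check the run log, source assignments and deck positions. If the diluent is still nearly full, it probably used stock instead.
2. Check that each serial transfer draws from the previous well, and that the stock volume is right.
3. Check tip changes and mixing last, since carryover wouldn't empty the reservoir.

Run the unchanged method with tartrazine as the stock and read near 425 nm beside a hand dilution. Uniform yellow confirms the fault. Repeat after fixing it, and hand-pipette until the two match. Your cells are fine, but replace the leftover stock in case anything was dispensed into it.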